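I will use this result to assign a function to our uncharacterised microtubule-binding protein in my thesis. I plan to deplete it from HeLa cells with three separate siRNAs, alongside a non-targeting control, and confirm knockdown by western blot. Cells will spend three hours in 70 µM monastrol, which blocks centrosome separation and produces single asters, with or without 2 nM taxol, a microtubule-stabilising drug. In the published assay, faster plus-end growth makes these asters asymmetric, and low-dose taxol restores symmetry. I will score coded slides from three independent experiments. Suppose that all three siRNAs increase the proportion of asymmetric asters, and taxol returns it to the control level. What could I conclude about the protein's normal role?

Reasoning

It is tempting to read this as a protein that normally slows plus-end growth. Faster growth produces asymmetric asters, but does asymmetry have to come from faster growth? An aster's shape also depends on how often microtubules collapse, how they are anchored at the pole, and how motors pull on them at the chromosomes and cortex. A microtubule-binding protein could affect any of these.

Does the taxol rescue narrow things down? Besides slowing growth at low doses, taxol suppresses shortening and alters switching between the two states. Suppose the protein normally stabilises microtubules. Removing it could let some collapse, leaving a lopsided aster, and taxol could restore symmetry by supplying the missing stability, though labs report mixed results on whether this happens. Now suppose it restrains polymerisation. Removing it speeds growth, and taxol compensates again. These quite different functions predict the same slides, so the rescue cannot choose between them.

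Could monastrol be misleading me? Inhibiting Eg5 also holds cells in mitosis and changes the balance of motor forces, but every group receives the same three-hour treatment. That limits the finding to monopolar spindles without making it an artefact. What about the siRNAs silencing other transcripts? Each may do so, but three different sequences are unlikely to share an accidental target, and the western blot confirms the intended depletion. With coded slides and independent repeats, I would trust the phenotype itself.

I would conclude with reasonable confidence that the protein helps maintain aster symmetry in monastrol-treated HeLa cells, and that mild taxol treatment compensates for its loss. That suggests a role in microtubule dynamics, but calling it a brake on plus-end growth risks assigning the wrong function. Before making that claim in the thesis, track fluorescent EB3 comets in live control and depleted cells under the same conditions, with and without taxol. Faster comets that return to normal with taxol would support a direct or indirect restraint on growth, while unchanged or slower comets would point to another mechanism.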